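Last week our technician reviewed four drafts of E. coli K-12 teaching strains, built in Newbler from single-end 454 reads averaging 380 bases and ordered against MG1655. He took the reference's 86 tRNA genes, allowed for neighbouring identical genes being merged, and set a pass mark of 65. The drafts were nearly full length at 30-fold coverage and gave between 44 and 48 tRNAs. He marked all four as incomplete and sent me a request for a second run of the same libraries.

The telling detail is that the reads are single-end and only 380 bases long, shorter than the rRNA operons and the larger tandem tRNA arrays. Contigs break at such repeats, and the leftover fragments often fail to be placed. His allowance assumes that one copy of each gene remains, but an array that breaks a contig usually vanishes altogether, as do most tRNAs within rRNA operons. About half the genes go missing from a draft of nearly full length, although they are almost certainly in the cells.

I would decline the second run, because more 380-base reads will stop at the same places. He should replace his pass mark with an expectation of about 46 and a window of 39–53, which all four drafts meet. That window is only a starting guide, so he should recentre it on the median of trusted, identically processed assemblies. He should also align the drafts to MG1655, confirm that the losses share repeat breaks, and investigate any isolated tRNA missing from unique sequence. Recovering the full set requires reads that span the repeats.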